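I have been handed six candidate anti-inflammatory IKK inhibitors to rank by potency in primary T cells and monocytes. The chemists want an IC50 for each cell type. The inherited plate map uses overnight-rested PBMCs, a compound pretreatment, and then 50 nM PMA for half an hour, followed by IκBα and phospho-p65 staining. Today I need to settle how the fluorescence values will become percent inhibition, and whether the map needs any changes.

First I must define the uninhibited response, which should be a shift of essentially all my T cells. PMA reaches IKK through protein kinase C, so the ionomycin I would add for cytokines is unnecessary here. If I assumed only some cells could respond and gated on those, I would discard the very cells the compounds had inhibited.

I'll use whole-gate medians for each marker:

Percent inhibition = 100 × (stimulated − stimulated with compound) / (stimulated − vehicle).

I'll fit that against concentration, checking that IκBα and phospho-p65 agree. B cells should also shift completely, which gives me a second check. If many T cells stay behind without compound, I'll examine the PMA, temperature and fixation before fitting anything.

Monocytes need their own series with 100 ng/mL ultrapure LPS. PMA gives them no robust shift, leaving my denominator close to zero. I'll tell the chemists that the two rankings use different stimuli.

The supporting evidence covers few donors, so I'll measure each assay window on a pilot plate.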